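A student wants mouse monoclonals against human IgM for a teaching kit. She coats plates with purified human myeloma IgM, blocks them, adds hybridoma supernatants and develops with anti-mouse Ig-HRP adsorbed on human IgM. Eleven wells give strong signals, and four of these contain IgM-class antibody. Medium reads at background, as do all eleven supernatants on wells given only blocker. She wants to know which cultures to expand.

**1. When can mouse IgM score positive without recognizing human IgM?**

This happens when an anti-human IgM capture serum also binds mouse μ chains. Anti-mouse Ig then detects the trapped antibody, whatever its specificity.

**2. Could that explain her four IgM hits?**

It could not. Her antigen sits directly on the plastic, so no capture serum is present to trap them.

**3. What should she do next?**

She should expand and subclone all eleven, then confirm specificity as usual. Her conjugate is suitable, and a detector that ignores IgM would hide four reasonable candidates.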